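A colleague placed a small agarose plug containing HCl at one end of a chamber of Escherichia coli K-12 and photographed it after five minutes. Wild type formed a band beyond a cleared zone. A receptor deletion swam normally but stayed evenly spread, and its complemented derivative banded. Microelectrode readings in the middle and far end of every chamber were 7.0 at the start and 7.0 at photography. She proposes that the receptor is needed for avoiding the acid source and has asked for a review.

Most people would compare the bands across strains, check the controls and accept the assignment, and that is the right course here.

Such a reading becomes unsafe when the added acid lowers pH throughout the chamber. A missing band can then reflect altered behavior in acidified medium, even in a mutant that flees gradients normally. Complementation and salt controls cannot tell those apart, and one must film the first seconds around a tiny sustained source. Her electrode, however, read 7.0 away from the plug both before and at scoring. The cells faced a local source against a steady background, so there is no reason to rebuild the assay around a needle.

She should finish in the ordinary way.

1. She should grow wild type, the deletion and the complemented strain to the same stage and load them at equal density, using at least three independent cultures of each.
2. She should run a plug containing NaCl in place of HCl, which checks for responses to chloride or to the agarose itself.
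3. She should include a motile, nonchemotactic strain. Its remaining evenly spread would show that clearing requires steering.
4. She should keep the five-minute endpoint and measure cell density against distance from the plug, with strain names hidden.
5. She should divide density in the band region by density far from the plug, using the same regions for all strains. She should then compare these ratios with confidence intervals, treating each culture as one replicate.

If the difference holds and the controls behave, she can write that the receptor is required for avoiding a local acid source under these conditions. That claim does not say the protein detects protons directly, and her experiment does not need it to. I recommend proceeding with the assay as designed.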